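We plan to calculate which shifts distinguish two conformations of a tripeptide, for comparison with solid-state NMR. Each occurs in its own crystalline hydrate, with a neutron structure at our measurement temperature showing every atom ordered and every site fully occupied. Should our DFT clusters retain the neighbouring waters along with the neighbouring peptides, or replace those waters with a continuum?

Holding an environment still can mislead when the real one keeps rearranging, because each frozen version adds its own arbitrary contribution. For dissolved peptides represented by about five snapshots per state, explicit waters can thereby obscure most conformational differences. That favours continuum alone, though reports are mixed and you should check it in any solution work.

This requires water arrangements that differ by chance between samples. Yours occupy defined sites, repeated in every unit cell, and the spectrometer sees those same sites. Their influence belongs to the difference you will measure. Retain the waters at their neutron positions and calculate both clusters as usual.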